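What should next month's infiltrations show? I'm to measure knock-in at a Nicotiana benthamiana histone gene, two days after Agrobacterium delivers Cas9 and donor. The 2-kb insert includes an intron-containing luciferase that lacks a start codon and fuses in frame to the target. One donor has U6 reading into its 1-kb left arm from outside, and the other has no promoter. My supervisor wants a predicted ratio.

Light from bacteria is the usual worry, but they can't splice the reporter's intron, so I can dismiss that.

What bothers me more is that the added element appears at only one end of the molecule. Where an enhancement is sensitive to position or direction, a clean comparison of "with" and "without" can still miss all of it.

Our U6 is at the left end, facing forward, an arrangement that can be no better than having none. My best guess is therefore a ratio near one, held loosely because the evidence covers a single locus and the cause is unknown. We might take that as proof that U6 is unsuitable, and give up a gain of around fourfold that it can deliver from the opposite end.

I'll ask for one more donor before we start, identical except that U6 lies outside the right arm and reads antisense to the insert. All three modules will be flanked by guide sites and share the same nuclease and guides. I'll divide by the promoterless signal in each of at least three independent experiments and carry the highest forward. If ours is flat, my notebook will say "no gain at the left end, forward", and we'll look at the right-end result before replacing or removing U6.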